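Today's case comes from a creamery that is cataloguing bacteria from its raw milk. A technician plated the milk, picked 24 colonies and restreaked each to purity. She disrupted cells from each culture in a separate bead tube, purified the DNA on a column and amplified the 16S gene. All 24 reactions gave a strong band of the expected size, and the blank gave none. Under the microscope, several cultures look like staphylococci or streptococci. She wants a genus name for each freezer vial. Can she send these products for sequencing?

She should send them as they are and identify them in the ordinary way.

Think about when extraction would give us reason to hesitate. If we extract a whole milk community, its members compete for shares of the reads. Beads alone, even at high speed, tend to give smaller shares of Staphylococcus and Streptococcus, probably because some of their cells stay intact. Shannon diversity falls too, while the band looks perfectly healthy. For that job, we would digest with lysozyme plus mutanolysin and then proteinase K before beating, and choose the beating intensity on a whole-cell mock community. Laboratories disagree about this effect, so you would check it on split portions of your own milk.

But look at what went into her tubes. Each held one purified culture. Whether she opened a tenth of the cells or nearly all of them, the released DNA came from the same organism and will give the same name. There are no proportions between genera to distort. She only needs enough template, and her bands show that she has it.

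So here is the work that remains. First, clean up each PCR product to remove leftover primers and nucleotides. Second, measure its concentration and dilute it to the sequencing facility's specification. Third, order Sanger reads in both directions. Fourth, inspect the traces, trim the poor ends and assemble a consensus for each isolate. Fifth, compare each consensus with a curated database of type strains, looking at both identity and alignment coverage. Finally, record the genus where the best matches clearly agree. Be more cautious about species names, because close relatives can have nearly identical 16S genes.

Repeating her extractions with enzymes would add an hour of incubation and leave her writing the same labels on the same vials.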